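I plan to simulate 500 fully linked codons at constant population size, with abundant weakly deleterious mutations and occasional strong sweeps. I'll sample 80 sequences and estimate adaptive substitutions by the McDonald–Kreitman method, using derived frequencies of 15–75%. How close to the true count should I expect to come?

Your window drops variants by frequency, which also reflects what kind they are. Whenever a discard is selective, the remainder misrepresents the whole. Rinsing salt from soil minerals, for instance, removes organic carbon too, so that pool reads low.

Here, sweeps drag mildly harmful mutations above 75% and on to fixation. Without those high-frequency variants, your non-adaptive baseline is too small, so expect an overestimate.

Diagnose before choosing the window. Compare non-synonymous/(synonymous + 1) counts below 15% with those at 15–75%. A clearly higher ratio among rare variants, given sweeps, suggests hitchhiking, so include every unfixed variant from 15% upward. Keep 15–75% if the ratios match and competing beneficial mutations crowd the high frequencies. If background selection dominates, both windows can underestimate. Report both, with counts.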